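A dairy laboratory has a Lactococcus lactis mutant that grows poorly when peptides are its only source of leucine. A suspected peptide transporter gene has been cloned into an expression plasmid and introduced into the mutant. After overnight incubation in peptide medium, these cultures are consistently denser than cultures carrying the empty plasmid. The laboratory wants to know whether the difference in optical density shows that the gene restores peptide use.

First grow the empty-vector strain beside the plasmid-free mutant, the candidate strain, and strains carrying an unrelated insert or a cloning-site deletion. Ideally, add an inactive version of the candidate. The reason follows from how the densities arise.

Let H be the host's growth, V the loss caused by empty vector, C the loss caused by the construct, and F the benefit of the gene's function. Schematically, the control gives H − V and the candidate gives H − C + F, so:

Observed difference = F + (V − C).

This equals F only if both plasmids do equal harm. If cloning disrupts a harmful region, the difference is positive even when F is zero, however often you replicate. The plasmid-free culture exposes V, and the inactive construct estimates C.

Such harm occurs in E. coli GR536, where intact pBAD30 promotes lysis by a ϕ80 prophage. Evidence is limited to that pair, so check your own as follows.

Because lysed cultures can regrow, read OD600 about every six minutes and inspect a linear plot for early dips, particularly below about 0.25. Because starvation should disappear with feeding, repeat with ample free leucine.

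Because prophage lysis releases particles, centrifuge samples taken near any stall and spot tenfold supernatant dilutions on a sensitive lactococcal soft-agar lawn. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Count viable cells too, since high titres can accompany good growth. Identify any phage by genome sequencing and, where available, a receptor-knockout lawn.

If the vector is harmful, substitute the inactive-insert or site-deleted control. Excising resistance cassettes also helps in GR536 and is worth testing if yours are removable. Confirm that the new control tracks the plasmid-free host without collapsing.

Finally, claim complementation only for an advantage specific to peptide medium. Demonstrating transport requires measuring peptide uptake.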